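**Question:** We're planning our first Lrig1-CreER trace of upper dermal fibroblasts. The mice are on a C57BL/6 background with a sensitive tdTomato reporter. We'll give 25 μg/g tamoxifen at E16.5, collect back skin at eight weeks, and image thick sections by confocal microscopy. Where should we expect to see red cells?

**Best answer:** You're letting one driver define a population, so ask under what conditions it got that reputation. A marker looks exclusive until someone uses it in circumstances that bring out other cells, which then get counted under the wrong name. The antibody CC1, for instance, identifies the insulating cells of the spinal cord, yet a day after injury it can also stain nearby neurons, for unknown reasons.

For you, the circumstance that matters is labelling efficiency, which will probably be high with that dose and reporter. Expect only a superficial red band and you'll be short by a whole layer, and may mistake the rest for displaced papillary cells.

Sparse induction labels mainly arrector pili and dermal papilla. With efficient induction, expect those and papillary dermis, plus plenty of dermal sheath cells and fibroblasts in the reticular layer. The adipocyte layer should be mostly dark, with an occasional red Sca1+ cell. Nobody has settled why the label reaches so deep, and the evidence is too thin to give you a percentage.

Run a pilot litter alongside uninduced controls, with hair cycle stage matched. Stain for PDGFRα and work out the red fraction of fibroblasts in each compartment, counting sheath cells apart from those between follicles. Use Sca1 to check the deep cells, and take the reticular fraction that you measure as your baseline.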